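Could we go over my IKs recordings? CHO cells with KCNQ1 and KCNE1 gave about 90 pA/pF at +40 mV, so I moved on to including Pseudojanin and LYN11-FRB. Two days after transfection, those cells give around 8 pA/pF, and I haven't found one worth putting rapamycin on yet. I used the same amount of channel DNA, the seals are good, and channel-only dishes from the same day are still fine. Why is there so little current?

My best bet is that Pseudojanin is lowering PIP2 before you add rapamycin. It is active without recruitment, and IKs depends so strongly on PIP2 that it can almost vanish, especially with LYN11-FRB present. This varies between labs, so check it in your cells. The extra plasmids could also be reducing channel expression, even with channel DNA unchanged. Less likely, rapamycin left in a previously used rig is recruiting it early.

Look at the Pseudojanin fluorescence first. It should be cytosolic, though that doesn't rule out depletion. If it forms a membrane rim after the coverslip goes on the rig, replace the tubing and wash the chamber with ethanol.

Next, transfect channels and LYN11-FRB with your current amount of Pseudojanin, a quarter of that amount, or the full amount of phosphatase-dead Pseudojanin. Match total DNA with empty vector, including in a channel-only dish. Compare current densities without rapamycin in at least ten cells per group, keeping those with tiny currents. If the dead version restores current, phosphatase activity is responsible. Report that loss, which a before-and-after ratio would miss, and try less, perhaps 0.1 to 0.2 µg per 35 mm dish. If current stays low with the dead version too, suspect competition for expression and reduce both added plasmids. Plain RFP is a rough substitute if you lack the mutant.

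For the rapamycin experiments, try dimly red cells at about 24 hours, rechecking the baseline against matched dead controls, and include 5 mM MgATP in the pipette to limit rundown. If no dose leaves both usable current and a rapamycin response, try the voltage-sensing phosphatase Dr-VSP, or the M1 receptor with 10 µM oxotremorine-M, bearing in mind that M1 also activates PKC.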